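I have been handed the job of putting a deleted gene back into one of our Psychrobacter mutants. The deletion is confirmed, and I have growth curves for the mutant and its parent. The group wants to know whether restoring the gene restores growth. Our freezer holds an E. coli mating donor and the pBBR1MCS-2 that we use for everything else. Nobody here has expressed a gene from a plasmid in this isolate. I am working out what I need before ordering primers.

My instinct is to clone straight into pBBR1MCS-2, but mating only delivers DNA. The recipient must then copy it, and in some Psychrobacter strains this vector apparently cannot replicate, despite its broad host range. If mine is one of them, no amount of tuning the mating will help. The evidence is thin and laboratories disagree, with the plain vector complementing in at least one strain, so I need to check ours.

First, I will request a shuttle with a native Psychrobacter replicon, such as pPS-BR. It needs an E. coli origin, a marker I can select and an origin of transfer.

If I cannot get one, I will amplify the replication gene, promoter and origin from a Psychrobacter plasmid and add them to our mobilizable backbone, leaving its functions intact. I should avoid close relatives of any resident plasmids, which could be incompatible. Should my insert grow to a whole operon, I will consider a replicon from a large plasmid, although the advantage is unproven.

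Next comes the step I must not skip, which is mating the empty shuttle into the mutant itself. I will run plain pBBR1MCS-2 beside it and divide transconjugants by recipients for each. Colonies with only the shuttle would implicate replication. If neither gives colonies, I will test the donors on a known permissive host, then look at selection, restriction barriers and other replicons.

Then I will purify transconjugants and recover intact plasmid from them. I will grow them without antibiotic for as long as a growth curve takes, plate without selection and patch onto selective agar. Retention is the number of resistant colonies divided by the number tested.

Only when a backbone has passed will I clone the gene into it. The cloning primers can wait until I know which sites I have.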